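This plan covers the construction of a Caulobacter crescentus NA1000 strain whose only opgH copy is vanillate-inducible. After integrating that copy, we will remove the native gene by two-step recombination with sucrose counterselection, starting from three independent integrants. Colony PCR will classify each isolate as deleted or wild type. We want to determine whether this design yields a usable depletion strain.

Routine practice would be to select on PYE and reject the design if no deletions appear, but that could discard a sound design. OpgH depletion strains can go unrecovered on PYE yet be obtainable on M2G minimal medium, even though they grow normally in PYE with inducer once made. The difference has not been quantified or explained.

We will therefore build on M2G at 30°C with 0.5 mM vanillate and the required selection, allow for slower growth, and genotype about 24 colonies. If none is correct, we will repeat on both media beside a neutral deletion, with identical inducer and selection, before judging the design.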